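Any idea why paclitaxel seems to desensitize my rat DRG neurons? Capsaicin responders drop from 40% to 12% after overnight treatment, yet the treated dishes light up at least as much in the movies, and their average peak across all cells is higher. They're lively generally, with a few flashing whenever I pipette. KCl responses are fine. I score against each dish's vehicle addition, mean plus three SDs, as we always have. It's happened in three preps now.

I suspect your scoring rule is creating the apparent desensitization. Paclitaxel can make DRG neurons spontaneously active and more sensitive to pipetting. Even a few flashes during vehicle inflate that dish's mean and especially its SD, so good capsaicin responses then miss the cutoff. That would repeat in every prep, and the higher average peak suggests, if anything, sensitization.

You can check today by listing each dish's cutoff and viewing about 20 treated nonresponder traces. If the cutoffs are higher and the traces rise with capsaicin, you have your answer. Rescore all KCl-positive neurons using each dish's mean plus three SDs or one fixed ceiling, whichever is lower. Set that ceiling above the noise in pooled untreated vehicle additions and below clear responses, and check that modest changes to it leave your conclusion intact. Require onset shortly after capsaicin, and score an equally long vehicle window against the ceiling. Report those vehicle responders separately, as they may be a paclitaxel phenotype themselves. They can also pass as capsaicin responders, so repeat the comparison without them. Compare amplitude distributions by prep too.

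For the next prep, record two minutes of baseline, use perfusion or slow additions against the wall, and let cells settle after vehicle. Confirm specificity with a TRPV1 antagonist. If flashing still interferes, try 0.5 to 1 µM TTX in both groups, though TTX-resistant firing will remain. Should the drop survive rescoring, run 30 nM to 1 µM capsaicin in separate dishes to distinguish lower sensitivity from loss of responsive neurons.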